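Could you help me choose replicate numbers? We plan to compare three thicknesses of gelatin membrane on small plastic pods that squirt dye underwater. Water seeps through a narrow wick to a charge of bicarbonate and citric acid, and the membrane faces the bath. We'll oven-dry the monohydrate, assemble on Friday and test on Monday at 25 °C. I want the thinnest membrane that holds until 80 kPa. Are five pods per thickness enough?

Five is a reasonable start, but first consider what you would be replicating. You are treating failure pressure as a property of a part that sits in water throughout loading. If a part softens as it soaks, that pressure also depends on how long loading takes, and repeats won't average the bias away.

Your wick supplies water slowly, so the acid's own water may matter to the rate. Without it, the membrane could wait longer and give way lower, and you could reject a thickness that would serve well with a quicker charge. In lacquered gelatin capsules, drying the acid takes roughly 60% off the burst pressure, probably for this reason. For your pods it is only a suspicion.

So begin with one thickness, and record pressure against time in five fresh pods with dried acid and five with undried. If I'm right, the dried group should burst later and lower. In that case, use the monohydrate as supplied and get through the weekend by controlling the air. Assemble at 15–19% relative humidity, heat-seal in foil in the same atmosphere, and store at room temperature with no desiccant. Check five stored pods against five fresh ones, and use their scatter to size the thickness comparison.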